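Dear student,

Can a procedure put something onto a molecule when we expect it only to take things off? Hydrochloric acid, used to strip a protecting group from a very electron-rich brominated ring, can leave chlorine where the bromine was. Probably the released bromine turns chloride into a chlorinating mixture. Generally speaking, conditions vigorous enough to liberate a piece may also drive new attachments.

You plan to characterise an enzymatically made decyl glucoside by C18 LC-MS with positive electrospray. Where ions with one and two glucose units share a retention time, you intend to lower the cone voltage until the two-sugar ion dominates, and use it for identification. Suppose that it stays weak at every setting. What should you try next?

Your plan allows the energetic step to subtract, but never to add. Think of the source as the acid, the glucoside as the vulnerable ring, and the heavier ion as a possible side product, although the chemistry differs. You could spend weeks optimising that ion and then dismiss your actual product as its fragment. The chemist can switch to hydrogen bromide, making the exchange harmless, but you need to identify which form entered the source.

Mono-rhamnolipids apparently gain a rhamnose during electrospray, giving weak, coeluting di-rhamnolipid ions, so the heavier partner cannot be presumed the parent. Whether your glucoside does likewise needs testing. Leave the voltage alone, since gentler settings may preserve both real parents and source-made species. Instead, inject pure decyl glucoside at your sample's concentration, and establish a gradient that separates it from decyl maltoside. If the pure glucoside gives the heavier ion, and your sample has no separate two-sugar peak, report the glucoside with a probable source artifact.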